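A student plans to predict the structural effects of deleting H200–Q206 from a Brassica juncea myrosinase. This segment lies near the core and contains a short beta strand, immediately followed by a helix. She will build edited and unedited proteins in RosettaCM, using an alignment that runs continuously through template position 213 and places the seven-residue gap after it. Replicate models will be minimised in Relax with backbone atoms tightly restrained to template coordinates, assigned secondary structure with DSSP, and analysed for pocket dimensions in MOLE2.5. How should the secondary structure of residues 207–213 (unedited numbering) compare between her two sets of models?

DSSP reads backbone hydrogen-bond geometry, and with tight restraints that geometry comes almost entirely from whichever template position each residue is assigned to. So the first thing to check is where the alignment puts residues 207–213.

In the unedited protein, they sit on template positions 207–213, the helix following the strand. In the edited sequence, they come directly after residue 199. Because her alignment continues without a gap through position 213, they slide back seven places onto template positions 200–206, which contain the beta strand. Residues 214–220 then occupy the helix positions, and the gap removes template positions 214–220. In effect, she is modelling the backbone loss in the wrong place and threading fourteen residues out of register.

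Could Relax correct this? It would have to move the backbone by several ångströms and rebuild its hydrogen bonds, which tight restraints prevent. Replicates will agree because they share the alignment. Even if these residues had no tendency to form a strand, she would see much the same result, as she would with almost any sequence placed there. The MOLE2.5 pocket dimensions inherit the problem wherever the misplaced side chains or the gap closure line the pocket.

Expect residues 207–213 to be largely helical in the unedited models and to show a short beta strand with flanking loop in the edited ones. That apparent helix-to-strand conversion would be imposed by the alignment and is not evidence of what the deletion does. She should put the gap at template positions 200–206, keep 207–213 aligned to their own positions, and rebuild the junction with the flanking restraints released, comparing against an alignment-independent prediction. A deletion this near the core may simply destabilise the fold, so soluble expression and activity would be the useful experimental checks.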